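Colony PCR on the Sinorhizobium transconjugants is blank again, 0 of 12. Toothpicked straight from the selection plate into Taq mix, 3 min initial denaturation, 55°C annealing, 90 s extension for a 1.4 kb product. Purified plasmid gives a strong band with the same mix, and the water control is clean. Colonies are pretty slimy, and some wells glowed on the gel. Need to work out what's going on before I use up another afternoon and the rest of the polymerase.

Most likely too much cell material and exopolysaccharide are inhibiting the PCR. The slime and glowing wells both fit, and your plasmid control shows the mix and cycling work, so these colonies could still be positive.

Suspend a barely visible amount of cells in 200 µl of water, vortex, spin hard and discard the slimy supernatant. Resuspend in 50 µl, heat at 95 to 100°C for 10 minutes, spin again and use 1 µl of supernatant per 20 µl reaction.

Before repeating all twelve, test two colonies neat, diluted 1:10, and neat with about 1 ng of plasmid spiked in, plus your usual controls, for 35 cycles. If the spiked reaction fails, there is still inhibition, so dilute further or use a genomic DNA kit. If it works but the colonies stay blank, try 16S primers on the lysates. No 16S band means poor lysis, which the kit will also fix. A good band suggests the plasmid is absent, so check whether the recipient alone grows on your selection plates.

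Restreak the candidates on selective TY today. Young colonies on TY are usually less slimy than those on mannitol media, and restreaking removes leftover donor that could give you a false positive.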